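Hydrochloric acid, added to strip a protecting group from an electron-rich aromatic compound, can leave chlorine where bromine used to be. The acid probably reverses bromination and generates a chlorinating mixture. Proton NMR can overlook the resulting impurity.

PCR of two splice variants also yields uninvited products. Long and short strands anneal into looped hybrids, whose slow gel bands suggest additional variants. No atoms are exchanged here, but in both cases the method creates something that is then misidentified.

Exercise.

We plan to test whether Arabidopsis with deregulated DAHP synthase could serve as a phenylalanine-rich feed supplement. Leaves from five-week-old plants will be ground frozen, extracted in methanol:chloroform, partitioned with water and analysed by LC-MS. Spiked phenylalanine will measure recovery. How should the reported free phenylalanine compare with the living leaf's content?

Solution. Extraction, like deprotection, is being trusted to do just one thing. The vulnerable molecule is now arogenate, abundant in these leaves, and mild acidity turns it into phenylalanine. Expect an overestimate, possibly sixfold, although that size rests on limited evidence. Spike recovery can still look excellent. Unlike a hybrid band, this artifact is chemically identical to the real thing, so inspecting it cannot expose it.

Prevent it by partitioning with cold 1% 2-amino-2-methyl-1-propanol at pH 10 and redissolving the dried upper phase in 80% methanol with 1 mM NaOH. Surviving arogenate still generates phenylalanine ions during detection, so resolve the compounds by zwitterionic HILIC and assign phenylalanine by its standard's retention time.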